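Cultured adult rat sensory neurons take about a day to sprout axons. A fragment that displaces the protein AKAP9 can probe the early steps, but over several days it kills neurons, possibly by building up, and exaggerates regrowth failure. Any perturbation carried beyond tolerance can disable the system it was meant to interrogate.

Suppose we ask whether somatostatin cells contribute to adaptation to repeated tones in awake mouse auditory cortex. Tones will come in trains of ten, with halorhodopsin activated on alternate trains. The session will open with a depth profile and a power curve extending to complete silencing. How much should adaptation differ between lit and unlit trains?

The power curve pushes the perturbation to its limit, as prolonged expression does with the fragment. What may fail here is network stability. Cortex deprived of too much inhibition can stop responding to sound and become lastingly bursty. Lit and unlit trains might then look alike, concealing a real contribution, although for adaptation this is only a suspicion. Reports on bright light conflict, and no threshold is known.

Dead neurons can be counted separately, but an altered cortex affects every later trial, so prevention and checking must come first. Record tone responses and spontaneous activity before illuminating. Raise brief pulses from a low intensity only until spontaneous firing clearly increases, with 100 × (on − off)/off between 25 and 100. Use that setting throughout, and confirm after calibration and at the close that unlit rates, burstiness and tone responses are unchanged.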